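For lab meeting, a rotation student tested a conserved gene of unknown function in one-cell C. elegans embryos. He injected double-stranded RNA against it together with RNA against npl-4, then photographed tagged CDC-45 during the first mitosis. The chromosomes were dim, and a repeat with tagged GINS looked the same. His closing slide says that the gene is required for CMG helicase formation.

Scoring mitotic chromosomes after npl-4 RNAi is common practice, but depleting an activator can erase both markers too, so their agreement settles nothing. He needs movies of GINS and histone in the female pronucleus, beginning as meiosis II finishes, with only his gene depleted. Faulty assembly and faulty activation both postpone decondensation. GINS remaining on the compact chromosomes, together with CDC-45, points to activation. His slide is justified only if GINS is missing from them while licensing and the nuclear GINS pool are normal.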